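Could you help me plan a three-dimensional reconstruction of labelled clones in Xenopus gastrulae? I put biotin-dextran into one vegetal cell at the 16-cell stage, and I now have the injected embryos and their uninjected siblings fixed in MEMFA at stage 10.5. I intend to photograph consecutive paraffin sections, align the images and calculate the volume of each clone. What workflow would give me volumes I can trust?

Each image in your stack comes from a slice of wax-supported yolk, and any yolk that drops out during cutting takes its label with it. Alignment cannot restore those cells, so reliable volumes begin with tissue processing.

Give the embryos a full 12–16 hours in xylene. A half-hour bath looks safer, since xylene is known for embrittling tissue, yet the overnight soak is reported to make early yolky embryos cut better. Dense yolk may hold on to alcohol that then excludes wax, although that explanation is untested.

The sequence is 70% ethanol for 24 hours, absolute ethanol for one hour, absolute isopropanol for one hour, overnight xylene, and paraffin at 65°C for one hour. Embed and cut at 10 μm. The tracer remains detectable with streptavidin–alkaline phosphatase.

The advice rests on one laboratory's experience, so cut your uninjected siblings first and look for a complete vegetal mass and blastocoel roof. Then align the labelled series, sum the labelled areas and multiply by section thickness, flagging any clone that borders a hole.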